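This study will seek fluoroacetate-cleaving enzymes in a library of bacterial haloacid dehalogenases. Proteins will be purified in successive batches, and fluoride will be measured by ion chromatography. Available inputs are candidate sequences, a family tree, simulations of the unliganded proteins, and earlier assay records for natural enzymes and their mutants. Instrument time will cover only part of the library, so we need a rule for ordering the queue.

Assay records like these accumulate as researchers test relatives and variants of interesting enzymes, so many entries are near duplicates. A random split puts close relatives on both sides and flatters a predictor. We will therefore withhold complete sequence clusters, each mutant travelling with its parent.

The queue will not follow clade or unliganded halide-pocket size, because neither divides defluorinators from other homologs, however fluoride is measured. Positions beyond the active site, the C-terminus among them, contribute in at least one homolog pair, so we will fit a random forest to untrimmed alignments of confirmed positives and negatives.

The forest is our working choice, which we will abandon if it fails to beat nearest-homolog ranking on the withheld clusters. We will also drop it if a first batch of about twelve diverse high and low scorers, run with positive and negative controls, shows no enrichment at the top. Conversely, we would admit a pocket cutoff that enriched for hits while retaining every known defluorinator.

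Later batches will follow whichever ranking passes, or maximize sequence diversity if none does.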